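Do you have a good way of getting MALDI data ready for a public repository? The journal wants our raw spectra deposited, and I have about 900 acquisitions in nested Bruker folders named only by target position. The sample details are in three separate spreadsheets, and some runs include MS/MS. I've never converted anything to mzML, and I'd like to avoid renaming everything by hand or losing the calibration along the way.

I'd leave the folder names alone and let a script link everything through one sample table. Work on a copy and keep the folders intact, because each fid needs its accompanying files, including acqu, for calibration.

In R, list the acquisition paths and extract the run and target position. Combine your three spreadsheets and join on both fields, since positions repeat between runs. Include sample, replicate, MS level, precursor mass and a unique output name, then resolve any unmatched or duplicate rows.

For MS1, import with MALDIquantForeign's importBrukerFlex and write files with exportMzMl, taking names from the table and skipping smoothing and baseline correction. For MS/MS, try ProteoWizard's msconvert on Windows or Bruker's CompassXport. If those struggle, export MGF peak lists through the Bruker software to accompany the raw files.

Test about five acquisitions first, including MS/MS and a recalibrated spectrum. Compare peak positions and precursor masses against flexAnalysis, because calibration applied after acquisition may not carry over. If they differ, export those spectra from flexAnalysis. Then convert the rest and check the file count against your table.

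Deposit the mzML files, zipped originals and table together. MassIVE suits natural products, PRIDE proteomics and MetaboLights metabolomics. Check their metadata requirements before building the table, and keep the dataset private with reviewer access until publication.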